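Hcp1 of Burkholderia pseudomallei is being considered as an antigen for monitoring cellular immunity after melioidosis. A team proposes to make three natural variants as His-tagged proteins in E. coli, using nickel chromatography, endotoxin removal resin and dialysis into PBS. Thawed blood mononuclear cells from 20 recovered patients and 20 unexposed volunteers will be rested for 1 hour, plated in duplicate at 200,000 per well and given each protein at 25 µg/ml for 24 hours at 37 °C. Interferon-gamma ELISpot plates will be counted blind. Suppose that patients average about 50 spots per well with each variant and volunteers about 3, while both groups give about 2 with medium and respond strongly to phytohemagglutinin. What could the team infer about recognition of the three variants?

Let's imagine we concluded that patients recognize all three variants and were wrong, despite clean medium wells and strong phytohemagglutinin responses. Neither control contains the protein preparation, so we would work back to something carried through purification.

Endotoxin is our first suspect. Removal resin is imperfect, and at 25 µg/ml of protein, residual endotoxin could prompt monocytes to drive interferon-gamma release from NK cells. But the volunteers receive the same material and give 3 spots against a background of 2. Patients give 48 above background, so they would need enormously greater innate responsiveness to explain the result. Some lingering priming is possible, but that much after recovery is unlikely.

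What could escape the volunteer control too? Patients might have memory cells against conserved Burkholderia proteins that cross-react with traces of E. coli protein in all three preparations. Those minor contaminants would have to account for most of the response while being almost invisible to volunteers, who have lived with E. coli all their lives. Recall of the abundant Hcp1, which is expressed during infection, is much more plausible.

Finally, we could overread the similarity between variants. Antigen-presenting cells cut them into peptides, many of which are shared, and a single high dose can conceal differences in sensitivity. Equal averages could therefore hide a lost epitope or an individual patient's preference. This limits claims of equivalence, but it doesn't undermine recognition.

The team could infer that recovered patients, as a group, have an infection-associated interferon-gamma recall response to all three variants, of similar size at this dose, about 240 spots per million cells above background. T cell recognition of shared epitopes is the likeliest explanation, although the assay does not identify the secreting cells or the epitopes. All three are reasonable candidates for monitoring, with no evident advantage for any one.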